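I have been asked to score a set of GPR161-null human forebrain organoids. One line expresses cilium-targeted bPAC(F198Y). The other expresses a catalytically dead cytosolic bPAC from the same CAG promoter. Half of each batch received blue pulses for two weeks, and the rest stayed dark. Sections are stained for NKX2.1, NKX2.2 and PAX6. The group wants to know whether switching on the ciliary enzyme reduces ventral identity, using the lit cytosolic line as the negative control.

Can that control be expected to stay ventral? I would doubt it if it carried a working cyclase. Strongly expressed cytosolic bPAC, lit for weeks, can suppress the ventralisation caused by GPR161 loss, as ciliary bPAC and forskolin do. I would then have to count it as a second treatment.

But this cytosolic enzyme is catalytically dead. It makes no cAMP however long it is lit, so it is a sound control for illumination and for expressing a foreign protein. I will use it as planned.

For each organoid, I will count the fraction of progenitors positive for NKX2.1 and for NKX2.2, scoring PAX6 separately because it need not move in the opposite direction. For each line, I will subtract the lit mean from the dark mean. Then I will estimate the difference between those changes as a construct-by-light interaction, with a confidence interval and allowance for batch.

A larger drop in the ciliary line will show that activating the ciliary cyclase is sufficient to reduce ventral fate, which answers the group's question.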